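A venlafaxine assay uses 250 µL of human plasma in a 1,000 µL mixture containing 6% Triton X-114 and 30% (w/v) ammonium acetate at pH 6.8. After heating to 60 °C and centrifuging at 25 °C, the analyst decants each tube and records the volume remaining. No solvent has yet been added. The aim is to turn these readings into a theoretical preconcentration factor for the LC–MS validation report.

Begin with what each reading contains. At this salt level, the tube can hold upper aqueous liquid, a middle surfactant phase, and lower aqueous liquid:

Vmixture = Vupper + Vs + Vlower.

Decanting subtracts only the first term, leaving:

Vread = Vs + Vlower.

If all the drug enters the surfactant, its concentration relative to the whole mixture rises by F = Vmixture/Vs. The reading instead gives Fapparent = Vmixture/(Vs + Vlower). Dividing yields:

F/Fapparent = 1 + Vlower/Vs.

Thus, a lower layer as large as the extract would halve the apparent factor. Averaging more tubes cannot help, since every reading contains the same two unknowns. Nor is there an established Vlower to subtract.

The solution is to make Vlower zero physically. Look for liquid beneath the viscous phase, put a microsyringe tip at the base of the tube, and withdraw that liquid gently. This also removes salt that arithmetic would leave behind. Measure Vs and calculate 1,000 µL/Vs, or 250 µL/Vs relative to plasma. Add ethanol last, and divide by that dilution factor.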